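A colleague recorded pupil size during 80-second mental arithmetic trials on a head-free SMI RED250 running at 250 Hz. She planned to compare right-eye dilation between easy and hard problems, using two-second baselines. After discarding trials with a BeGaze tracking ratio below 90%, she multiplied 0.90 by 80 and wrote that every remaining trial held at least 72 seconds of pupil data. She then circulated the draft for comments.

The 72-second claim does not follow from the cutoff. Anything SMI labels as a blink escapes penalty in the ratio, and there appears to be no ceiling on blink length. Half a minute of missing signal could sit inside an accepted trial.

She should return to the uninterpolated right-eye export and tally positive diameters outside labeled blinks. That tally over 250 is measured time, and measured time over 80 is coverage. She should also extract each trial's longest blink, initially excluding trials where it passes 5,000 ms and checking the others for poor coverage. Baselines warrant a tighter rule of at least 200 valid samples and no blink longer than 500 ms. Recounting after cleaning, including removal of 100 ms on both sides of blinks, gives usable time.

The revised sentence should state median and minimum measured and usable time, plus exclusions per rule. How large the error usually is remains uncertain, and clean recordings may differ only by normal blinking. Plotting coverage against the ratio will show where hers stand.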